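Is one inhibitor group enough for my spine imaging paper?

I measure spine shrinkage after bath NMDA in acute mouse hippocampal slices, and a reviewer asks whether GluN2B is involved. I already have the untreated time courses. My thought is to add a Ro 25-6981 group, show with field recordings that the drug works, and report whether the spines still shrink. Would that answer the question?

You would probably report that GluN2B is dispensable when it is actually required. Shrinkage is triggered by agonist binding to GluN2B and needs no current, so it survives allosteric inhibition by Ro 25-6981. Even a halved NMDA receptor field response would offer false reassurance. Block the glutamate site competitively with 2 µM conantokin-G instead, beginning 40 minutes ahead of recording and continuing until imaging ends. Interleave fresh vehicle controls with the same NMDA exposure. If the peptide removes most of the shrinkage, you can tell the reviewer that your data support GluN2B dependence.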